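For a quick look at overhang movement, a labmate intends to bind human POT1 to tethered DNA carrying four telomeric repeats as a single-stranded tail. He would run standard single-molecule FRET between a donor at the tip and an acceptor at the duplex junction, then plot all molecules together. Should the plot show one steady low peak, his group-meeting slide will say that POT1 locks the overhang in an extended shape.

That slide would call a mobile complex locked. With human POT1 on four repeats, the pooled peak looks steady while over half the molecules fluctuate.

He should wash out free protein and read individual traces at 100 ms per frame, looking for brief, opposite donor and acceptor changes. Bare DNA, a protein titration and a competitor challenge will test whether POT1 stays bound throughout. The junction label detects this motion, but an acceptor 4.5 base pairs inside the duplex roughly doubles the largest upward swings. He should use that position for larger signals and build his slide around the traces.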